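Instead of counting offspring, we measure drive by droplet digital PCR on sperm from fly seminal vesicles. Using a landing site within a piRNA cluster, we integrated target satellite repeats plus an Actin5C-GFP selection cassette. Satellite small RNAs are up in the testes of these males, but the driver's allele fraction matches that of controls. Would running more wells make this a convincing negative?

Extra wells only improve precision. The Actin5C promoter might leave your RNAs abundant but ineffective, whatever instrument measures drive. Evidence for such interference is sparse, so test it directly.

Delete the cassette, using Cre if it is floxed and editing otherwise. Confirm by PCR that the repeats survive, then rerun parental, marked, and cassette-free males in one background. Judge by the cassette-free males.

For independent support, increase the native satellite's RNAs. Accept Kipferl knockout for this purpose only after replicate testis libraries show more small RNAs in the genotype you assay.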